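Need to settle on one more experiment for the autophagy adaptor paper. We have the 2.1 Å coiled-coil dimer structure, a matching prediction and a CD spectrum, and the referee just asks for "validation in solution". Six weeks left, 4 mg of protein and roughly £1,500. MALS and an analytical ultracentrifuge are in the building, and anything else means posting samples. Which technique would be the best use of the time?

I'd run sedimentation velocity on your ultracentrifuge, because it tests both oligomeric state and shape. MALS alone would confirm a dimer, but neither it nor CD distinguishes an extended rod from a compact helical bundle. The matching prediction doesn't settle that either, since alternative helix packings can be close in energy, and prediction and crystallisation can pick the same wrong one.

1. Calculate the expected sedimentation coefficient from your dimer with HullRad or HYDROPRO, including any tags and disordered ends.
2. Gel filter about 1 mg into phosphate buffer with 150 mM NaCl, keeping some buffer as the reference.
3. Run about 400 µL each at 0.1, 0.3 and 1 mg/mL overnight, at 20 °C and 48,000 rpm. Use interference optics if absorbance at 280 nm is weak.
4. Fit c(s) in SEDFIT and report the mass, frictional ratio and s20,w alongside the prediction.

A single species with the dimer mass, sedimenting within about 5 to 10% of prediction, should answer the referee. Spend an afternoon and 200 µg on SEC-MALS too, since an independent mass makes the shape argument much firmer. Both should fit your budget at typical internal rates.

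Mail-in SEC-SAXS gives both length and thickness, so it is better if your conclusions depend on the rod's exact length, or if the dimer sediments unexpectedly fast, suggesting that it folds back. Ask about slots now and reserve 1 mg, allowing about 50 µL at 5 to 10 mg/mL per run.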